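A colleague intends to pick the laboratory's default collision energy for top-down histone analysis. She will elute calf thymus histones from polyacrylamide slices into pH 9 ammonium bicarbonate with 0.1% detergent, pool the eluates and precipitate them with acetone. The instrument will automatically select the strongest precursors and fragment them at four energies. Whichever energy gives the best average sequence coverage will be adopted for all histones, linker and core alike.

The ranking will only apply to the precursors that reach the instrument, so the cleanup needs attention first. When calf thymus histones are dissolved in this buffer, acetone precipitation favors H4, leaves H1 undetectable and introduces +98 Da satellites. Confirmation is lacking, especially for actual eluates. If hers behave that way, she could choose an energy for all histones without ever fragmenting H1, while spending scans on satellites.

Trichloroacetic acid (TCA) retains H1 and works on eluates, recovering roughly half or more through extraction and precipitation. She should add 33 µL of 100% (w/v) TCA dropwise per 100 µL, allow 30 minutes on ice and centrifuge (10,000 g, 10 minutes, 4°C). She should then rinse twice with 500 µL of ice-cold acetone (16,000 g, 5 minutes, 4°C) and air-dry. Because TCA favors H1, she should target and score each histone separately.

Unless a split eluate, checked by gel and intact mass, shows acetone keeping H1 without satellites, she should switch to TCA before comparing energies.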